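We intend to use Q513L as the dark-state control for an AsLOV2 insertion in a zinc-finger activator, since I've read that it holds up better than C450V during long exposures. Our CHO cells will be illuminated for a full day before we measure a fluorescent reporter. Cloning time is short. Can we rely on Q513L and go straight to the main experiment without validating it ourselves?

No, give it a pilot first. Your candidate is sensible: in the Gal4-VP64 insertion switch in HEK293T-derived cells, Q513L is unmoved by overnight blue light, while C450V and I532E/A536E shift expression by a factor of about twenty. But labs don't all agree on these mutants, and you are changing both the host protein and the cells.

Make C450V in the same cloning round, since either could prove the better control. Put both beside the unmutated switch and the activator with no AsLOV2. Give one plate your real day-long exposure and keep its twin dark. Avoid reporter saturation and remove the autofluorescence background.

Ask first whether the mutant's dark/light ratio is close to one, and then whether its output equals the unmutated switch's dark output. The second question catches a Q513L protein that is merely inactive. If the switch is normally off in darkness, confirm that the mutant is expressed as well. Any response without AsLOV2 points to a separate effect of light on the assay.

Proceed with a mutant only when both answers are yes.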